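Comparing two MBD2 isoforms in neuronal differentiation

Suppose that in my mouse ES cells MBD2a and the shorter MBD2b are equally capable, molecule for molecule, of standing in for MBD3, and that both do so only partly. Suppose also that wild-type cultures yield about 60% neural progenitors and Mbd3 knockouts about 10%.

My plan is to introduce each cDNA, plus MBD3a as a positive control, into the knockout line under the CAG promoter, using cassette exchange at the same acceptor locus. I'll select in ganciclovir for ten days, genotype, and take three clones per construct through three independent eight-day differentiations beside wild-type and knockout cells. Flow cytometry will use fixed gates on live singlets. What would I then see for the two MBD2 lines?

The obvious expectation is that the two MBD2 lines will look alike, with progenitor fractions above the knockout's 10% and below the wild type's 60%. Each isoform supplies the same partial activity, so similar amounts should give similar rescue.

What could undo this is protein dose. Equal ability per molecule gives equal rescue only if the cells contain comparable amounts, or enough of each to fill the available NuRD complexes. If one isoform were several times scarcer and its supply were limiting, it would appear to be the weaker substitute. That is a real risk with random integration, where copy number and surrounding chromatin vary widely between clones.

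Your design removes those main sources of variation. Cassette exchange puts a single copy of each cDNA at the same locus under the same promoter, while ganciclovir selection and genotyping identify correctly exchanged clones. Any change in the locus's activity during differentiation is shared by both constructs. The isoforms could still differ somewhat in translation or stability, but nothing here points to a large gap, and strong CAG expression makes it less likely that either will be in short supply. Three clones and three differentiations per construct will also keep one unusual clone or run from deciding the comparison.

The straightforward expectation therefore holds. You should see MBD2a and MBD2b giving similar, intermediate progenitor fractions, with overlapping values across clones and runs. Your assumptions do not fix the exact level, but if each restored half of the deficit, for example, both would yield about 35%. The MBD3a control should approach the wild type's 60%, and the unmodified knockout should stay near 10%.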